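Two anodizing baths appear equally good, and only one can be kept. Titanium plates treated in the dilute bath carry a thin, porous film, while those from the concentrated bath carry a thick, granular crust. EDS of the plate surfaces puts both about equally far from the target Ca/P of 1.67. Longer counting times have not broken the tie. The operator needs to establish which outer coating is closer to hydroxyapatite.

**Likely problem:** The tie may come from measuring face-on. Such coatings can read as much as about 0.5 above their cross-sectional Ca/P, each by a different amount. Longer counting cannot fix uneven geometry or blended layers.

**Remedy:** Record thin-film diffraction first. Then mount perpendicular sections in conductive resin, grind, and finish with diamond and colloidal silica. Verify that the coating edge remains.

Acquire three or more separate metal-to-resin line scans per bath at 12 kV and 5,000–10,000×. Sample about three points per micrometer in the crust and ten in the film.

Average the outermost 2 µm of the calcium and phosphorus plateau, leaving out resin and voids. Shorten this window to avoid the titanium-rich layer, using 0.5 µm for a film near 1 µm thick. Divide mean Ca by mean P, in atomic percent, for each scan, and compare the baths' means and spreads.

**Verification:** Absolute accuracy is not established, so check the choice against diffraction and test for carbonate by infrared. Retain the original readings because polishing may dissolve calcium salts.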